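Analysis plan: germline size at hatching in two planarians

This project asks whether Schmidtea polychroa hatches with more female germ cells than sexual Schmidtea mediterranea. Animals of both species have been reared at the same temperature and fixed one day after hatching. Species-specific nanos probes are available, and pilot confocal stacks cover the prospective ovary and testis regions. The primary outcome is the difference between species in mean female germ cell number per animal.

The customary readout is the number of nanos-positive cells, but this overstates female germ cells about 2.5-fold in S. mediterranea hatchlings. Some three-fifths of the anteroventral cells lack piwi-1 and are presumed somatic, whereas dorsolateral male counts are sound. An apparent species difference could thus arise outside the germline.

We will therefore detect nanos and piwi-1 in separate channels, with DAPI, and define a germ cell by both signals surrounding one nucleus in an individual optical plane. Species will be compared on anteroventral double-positive cells per animal. Cells with nanos alone will be reported separately. We will not define the outcome by klf4l, which is absent from close to half of female germ cells in S. mediterranea hatchlings.

Specimens will qualify only if neoblasts at the scored depth stain clearly. Dorsolateral nanos-positive cells will serve as a further check on piwi-1 detection.

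The expected coexpressing fraction of 0.4 is tentative even for S. mediterranea and will not be applied to S. polychroa. We will measure each species' fraction by region, with uncertainty calculated across animals.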